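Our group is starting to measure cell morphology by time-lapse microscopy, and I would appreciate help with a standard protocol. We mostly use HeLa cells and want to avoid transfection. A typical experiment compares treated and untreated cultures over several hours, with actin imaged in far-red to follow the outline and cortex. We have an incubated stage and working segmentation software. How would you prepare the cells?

Build the protocol around SiR-XActin, because the choice of probe matters most. The familiar SiR-actin holds filaments so tightly that it stabilises them. Six hours at 100 nM can leave HeLa cells with aggregates and blebs, while boosting the labelling with verapamil can trigger blebbing inside an hour. You could then mistake staining damage for morphology. SiR-XActin binds far more loosely and gives even labelling with less interference.

1. Supplement the medium with 0.5–1 µM SiR-XActin, beginning at 1 µM for dividing HeLa cells. Do not add verapamil.
2. Allow roughly two hours at 37°C.
3. Record without rinsing, and include the probe in treatment media, since it washes out rapidly.

Validate this once over the full staining and recording time, because the evidence is the developers' own and effects vary between cell types. Take the lowest dose that outlines most cells. Their circularity and blebbing in transmitted light should match solvent-only cultures, and their fluorescence should show no clumps or thickened fibres. Normal division timing alone does not establish that shape is unaffected.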